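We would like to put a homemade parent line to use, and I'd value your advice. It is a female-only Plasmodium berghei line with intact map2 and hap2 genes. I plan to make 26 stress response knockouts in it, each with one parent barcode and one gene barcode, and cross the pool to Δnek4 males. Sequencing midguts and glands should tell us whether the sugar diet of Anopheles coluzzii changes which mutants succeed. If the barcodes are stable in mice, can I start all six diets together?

Try your standard diet alone first. Another female donor, Δmap2, has a stable barcode in mice, yet after crossing to Δnek4 in A. coluzzii it falls under the expected half of reads and swings widely in oocysts and sporozoites. Your line may or may not do likewise, but if it does, you could mistake donor instability for a diet effect.

Collect drug-selected blood 5–8 days after transfection. Set up the cross, feed four cages of 30–50 mosquitoes, and harvest midguts after 12 days and glands after 21. In each sample, divide parent barcode reads by the total for all barcodes. Inspect a few midguts for oocysts too, because equal loss of both barcodes leaves that proportion intact.

With few oocysts, strengthen the infection and rerun the PCR, changing clone or donor if the trouble remains. With many oocysts but a low or jumpy proportion, retest using Δhap2, which supports a working screen apart from genes rescued by the male's copy. With many oocysts and a proportion close to 50%, keep your line and launch all six diets.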